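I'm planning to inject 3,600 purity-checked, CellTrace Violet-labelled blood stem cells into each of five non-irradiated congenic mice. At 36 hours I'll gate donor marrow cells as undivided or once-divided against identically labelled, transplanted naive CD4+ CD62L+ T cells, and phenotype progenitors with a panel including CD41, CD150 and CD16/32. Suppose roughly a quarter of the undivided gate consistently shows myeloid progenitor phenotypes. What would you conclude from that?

Your interpretation depends on whether the undivided gate really contains undivided cells, so I'd first consider dye overlap. One division halves CellTrace Violet intensity, which normally gives a resolvable step in a uniform sorted population, although the tails can overlap. To explain your whole result, at least a quarter of that gate would have to be divided cells, even if every intruder were a progenitor. That would take a gross gating failure. Quiescent stem cells typically need roughly a day and a half or more to complete a first division, and non-irradiated hosts give them little stimulus, so the divided pool available to spill over should be limited. Modest overlap might shift the estimate by a few percentage points.

Your naive T cells are a sensible reference because they barely divide in an intact host and undergo the same period of dye loss in vivo. They can load somewhat less dye than stem cells, but an offset big enough to put daughters in the undivided gate should show up as a brighter donor peak above it. You can check that in your existing histograms, along with whether the progenitors sit within the brightest peak rather than along its dim edge.

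I'd also consider progenitors carried through the sort. If your purity check shows the usual one or two percent of impurities, they would need more than a tenfold recovery advantage, while staying undivided, to supply a quarter of the gate. That is unlikely for cells that generally cycle sooner than stem cells.

I would conclude that a substantial fraction of the recovered stem cells acquired a myeloid progenitor phenotype within 36 hours, before their first division. The claim applies to surface phenotype after transplantation. Showing that these cells are functionally committed, or have lost self-renewal, would require colony assays or secondary transplants.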